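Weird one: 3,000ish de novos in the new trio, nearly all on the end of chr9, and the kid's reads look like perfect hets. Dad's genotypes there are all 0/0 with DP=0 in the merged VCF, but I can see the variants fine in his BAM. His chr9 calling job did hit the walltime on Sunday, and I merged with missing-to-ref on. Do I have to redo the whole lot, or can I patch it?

You can patch it. Dad's chr9 job almost certainly died before the end, and missing-to-ref turned his absent records into 0/0, so the variants the kid inherited from him look de novo. His BAM has the reads, so there's no need to realign.

1. Confirm that his chr9 output stops about where the excess begins. Check the logs for other killed jobs too, including those for the mother and child, since a gap in the child would silently hide real de novos.

2. Rerun his whole chr9 with the same caller version, reference and settings, and a longer walltime. That's safer than splicing onto a truncated file. Write to a fresh path so the pipeline can't reuse the partial output, and split it into intervals if time is tight.

3. Check that the job exited cleanly, the output indexes, and the records reach the end of the chromosome.

4. Rebuild chr9 for the trio. If you have gVCFs, joint genotype them, using CombineGVCFs or GenomicsDBImport followed by GenotypeGVCFs in GATK. If you only have variant-only VCFs, call chr9 jointly from the three BAMs. Simply dropping missing-to-ref would leave the parents missing at true de novo sites, and you'd lose those.

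5. Swap the new chr9 in with bcftools concat, checking that sample order matches, then reindex and repeat the filtering and de novo calling. Any genome-wide recalibration should be rerun on the combined file.

For a 30x genome, expect roughly 50 to 100 de novos overall, with only a handful on chr9. If a cluster remains, check Dad's DP there first, as zero would suggest the old file is still being picked up.

The same merge could have created a few false calls wherever either parent lacked coverage, so require DP of at least 10 and GQ of at least 20 in both. If the other chromosomes have no real parental reference calls, genotype the remaining candidates from the BAMs.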